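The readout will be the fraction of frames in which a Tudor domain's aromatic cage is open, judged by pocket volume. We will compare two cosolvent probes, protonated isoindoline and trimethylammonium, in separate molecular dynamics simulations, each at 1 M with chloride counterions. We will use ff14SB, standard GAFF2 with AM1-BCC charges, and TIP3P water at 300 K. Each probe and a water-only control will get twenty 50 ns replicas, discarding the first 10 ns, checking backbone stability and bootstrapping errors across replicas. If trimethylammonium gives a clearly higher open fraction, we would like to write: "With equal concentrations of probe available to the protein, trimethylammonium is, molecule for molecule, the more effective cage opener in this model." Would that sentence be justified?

The sentence needs both a real difference in opening and equal availability of the two probes. On the first, I have 800 ns of retained sampling per condition, with errors bootstrapped across replicas. Slow cage motions could leave some dependence on the starting structure, but twenty replicas can support a comparison over this time window. The water control gives a baseline, and the backbone check guards against counting unfolding as opening. Fixed charges treat cation–π interactions only approximately, though "in this model" covers that.

What about availability? Both probes are monocations with the same counterion and nominal concentration. But 1 M only tells me how many molecules went into the box, and the cage responds to those free to reach it. Trimethylammonium is small and has no ring, so I expect it to stay largely dispersed. Protonated isoindoline has a flat, hydrophobic benzene ring that can stack against its neighbours.

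Would its charge prevent that? At 1 M, each probe has about 1.7 nm³, so neighbours are only about 1.2 nm apart. The Debye length is roughly 0.3 nm, meaning repulsion is heavily screened. Stacked rings can also point their ammonium groups apart, and chloride can bridge them. Standard GAFF2 with AM1-BCC charges in TIP3P isn't tuned to reproduce solution activities at this concentration, so I can't dismiss substantial clustering.

If that happens, isoindoline's free concentration could be far below trimethylammonium's. It could then open the cage less often while being just as effective per free molecule, producing exactly the anticipated result. None of the planned checks would catch this, since the backbone could stay stable and every replica could cluster alike, giving tight error bars. Nor does "in this model" help, because equal availability would be false within the model itself.

So I wouldn't write that sentence on the open fractions alone. I would first measure cluster sizes and free monomer concentrations away from the protein for both probes, using the same trajectories. If those concentrations differ materially, I would rerun at a loading low enough for both to stay dispersed. Until they are shown to match, I would claim only that trimethylammonium gave a higher open fraction at a nominal 1 M in this model.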